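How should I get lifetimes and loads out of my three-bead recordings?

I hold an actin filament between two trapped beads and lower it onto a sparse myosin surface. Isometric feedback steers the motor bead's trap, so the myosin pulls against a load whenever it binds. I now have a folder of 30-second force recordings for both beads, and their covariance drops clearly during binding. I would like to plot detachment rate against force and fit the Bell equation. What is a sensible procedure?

The natural first move is to call each covariance dip one attachment and throw out the very short ones. Under feedback, however, covariance can jump up for less than about 5 ms while myosin is still bound, even reaching the unbound level. One attachment then becomes several. False detachments add to the true rate, which matters most where detachment is slow, so your curve flattens. Early pieces also read too close to zero force, because their "baseline" is taken under load. Rejoin the pieces before you filter or measure anything.

1. Compute sliding covariance with the shortest window that separates bound from unbound, usually 8–15 ms. Fit two Gaussians to each recording's values.
2. Find excursions from the unbound mean to the bound mean and back. Time their edges at the threshold that minimizes overlap between the distributions.
3. Test every gap. **Merge its neighbors only if it lasts less than twice the window and motor-bead force does not return to baseline.** Take the baseline and tolerance from the mean and noise of nearby long unbound stretches. Gap length alone would also join real rapid rebindings.
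4. Now drop events shorter than the dead time of two windows, and allow for that cutoff in your rate fit.
5. Average motor-bead force from 2 ms after binding to 2 ms before final release. Subtract the baseline after that release. A 4 ms delay is a starting point, provided force has relaxed by then on your setup.

Overlay merged events on the force trace to confirm that load persists. Look closely near zero force, where the test is uninformative, and remember that slow feedback can hide a real release and rebinding. The rule comes from cardiac myosin, and its gap limit is not a tested optimum, so report the fraction merged and refit with other limits and with no merging.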